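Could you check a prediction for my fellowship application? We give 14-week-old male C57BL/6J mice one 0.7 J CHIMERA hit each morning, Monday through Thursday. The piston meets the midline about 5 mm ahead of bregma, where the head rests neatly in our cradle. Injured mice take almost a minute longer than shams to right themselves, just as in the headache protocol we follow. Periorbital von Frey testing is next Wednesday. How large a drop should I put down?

Putting down the protocol's full drop would probably be a large overestimate. Predict thresholds near sham. Hits over bregma produce periorbital allodynia, but hits as far forward as yours can delay righting just as long with little facial sensitization, even though they land nearer the tested skin.

Reposition the cradle so that an inked piston marks bregma, and keep 0.7 J. The evidence on placement is limited, so pilot sham, bregma and your present position together. Estimate the threshold difference between sites with a confidence interval, and base the application on your bregma effect.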